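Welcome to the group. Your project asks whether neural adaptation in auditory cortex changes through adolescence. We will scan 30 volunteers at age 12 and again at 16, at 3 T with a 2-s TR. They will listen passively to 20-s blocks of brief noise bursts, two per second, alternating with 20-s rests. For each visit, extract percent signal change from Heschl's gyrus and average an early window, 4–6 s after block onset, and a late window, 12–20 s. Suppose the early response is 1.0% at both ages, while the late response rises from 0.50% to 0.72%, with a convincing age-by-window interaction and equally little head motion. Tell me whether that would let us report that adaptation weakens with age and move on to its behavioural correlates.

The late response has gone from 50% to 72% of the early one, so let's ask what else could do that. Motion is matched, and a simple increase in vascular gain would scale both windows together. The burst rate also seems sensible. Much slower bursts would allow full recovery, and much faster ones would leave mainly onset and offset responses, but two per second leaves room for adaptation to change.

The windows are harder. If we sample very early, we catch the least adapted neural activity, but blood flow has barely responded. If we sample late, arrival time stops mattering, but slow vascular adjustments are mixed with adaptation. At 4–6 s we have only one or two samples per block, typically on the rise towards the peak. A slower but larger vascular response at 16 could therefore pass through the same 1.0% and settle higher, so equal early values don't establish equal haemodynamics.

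The late window needs taking apart too. Each burst produces a positive BOLD response followed by a slower dip below baseline. At 4–6 s, hardly any of those dips have begun. By 12 s we have played 24 bursts, and the undershoots of the earlier ones are subtracting from the responses to the later ones. A shallower undershoot at 16 could therefore lift the plateau while leaving the onset alone, giving our interaction with no change in adaptation.

That account makes a prediction we can check in the rests, where the dip after each block should also be shallower at 16. Let's average 26–30 s after block onset, relative to the 4 s before onset, and inspect the full time course to confirm that it rises equally fast at both ages and recovers before the next block. We then ask whether the late difference survives adjustment for the early response and this offset.

If it persists with comparable offsets, weaker adaptation becomes credible and we can turn to behaviour. If it disappears, we cannot separate adaptation from a changed undershoot, whose origin could be neural or vascular. On the two windows alone, we can report only that the BOLD response is more sustained at 16.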